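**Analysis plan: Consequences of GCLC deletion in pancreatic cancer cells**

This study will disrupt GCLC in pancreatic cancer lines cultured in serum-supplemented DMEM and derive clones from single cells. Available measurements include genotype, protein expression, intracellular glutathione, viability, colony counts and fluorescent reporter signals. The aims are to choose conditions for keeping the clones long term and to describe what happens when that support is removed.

A rushed analysis would attribute death to ferroptosis and accept any medium that sustains four days of growth. Both conclusions could cost us the clones. These knockouts die largely through apoptosis, and glutathione as the sole supplement carries them through a short assay while leaving virtually no colonies.

1. **Set the reference medium.** We will use 3 mM reduced glutathione, dissolved freshly in water at 0.92 mg per mL of medium, together with 100 µM β-mercaptoethanol from a 1:550 dilution of 55 mM stock. Both will be present from sorting through routine culture. As untested precautions, we will begin at transfection and refresh every two to three days.
2. **Define eligible clones.** Small and late colonies will be retained, because knockouts grow poorly even with support. Inclusion will require sequencing and immunoblot confirmation. Mixed pools will not be used to judge dependence, since wild-type cells partly mask it.
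3. **Make colony formation the primary endpoint.** We will seed 1,000–3,000 knockout cells per 60 mm dish and compare each alternative with the reference at days 10 and 17. Glutathione ethyl ester will count as unproven, because it cannot be presumed to restore the intracellular pool. Whether β-mercaptoethanol suffices alone is also unknown.
4. **Treat glutathione content as descriptive.** It should remain depleted even in the reference medium, so a low value will not disqualify a condition.
5. **Classify the death.** After withdrawal, we will track viability and BODIPY C11 oxidation over 96 hours with no addition, the reference supplements, 10 µM vitamin E or 20 µM Q-VD-OPh. A ferroptosis-positive control will show that the probe responds.
6. **Apply a decision rule.** We expect most unsupplemented cells to die without accumulating lipid peroxides, with full rescue by the reference, partial rescue by caspase inhibition and none by vitamin E. If peroxides rise and vitamin E rescues, we will add ferroptosis protection.

The supporting evidence is limited and other laboratories' findings are mixed, so each line will be checked separately. The doses may not be optimal and will not be extended to GPX4 or xCT knockouts, which do die by ferroptosis.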